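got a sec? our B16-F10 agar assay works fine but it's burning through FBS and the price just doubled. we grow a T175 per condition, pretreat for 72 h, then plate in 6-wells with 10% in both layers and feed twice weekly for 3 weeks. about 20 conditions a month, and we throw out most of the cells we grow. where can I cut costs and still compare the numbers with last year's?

Shrink the pretreatment flasks first, since that leaves the agar assay untouched.

1. Swap each T175 for a T25, keeping cells per cm², medium depth and drug concentration the same. Going from 35 to 5 mL saves about 60 mL of FBS a month per fill and should still give ample cells. Use a T75 for very toxic treatments.
2. Scale down the stock cultures to match, and mix only the agar medium you need plus 10%.
3. Run old and new formats side by side twice, with your control and one familiar treatment.

If that's not enough, try 12-well plates at 40% of the cells and volumes, though they'll need their own comparison and give noisier counts. Keep the 10% serum and feeding schedule, as changing either can shift colony numbers. Don't cut the serum percentage in the flasks without a side-by-side check either, since a few days in low serum may reduce colonies even with 10% in the agar. Save some current FBS to test cheaper lots against before buying in bulk.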